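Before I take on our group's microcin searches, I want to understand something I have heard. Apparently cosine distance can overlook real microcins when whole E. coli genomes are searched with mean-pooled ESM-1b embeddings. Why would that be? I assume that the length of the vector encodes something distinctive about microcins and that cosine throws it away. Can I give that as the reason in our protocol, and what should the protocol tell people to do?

I can describe the effect, but I cannot present my explanation as fact. Cosine can leave a true microcin beyond rank five, and swapping in any other microcin as the query may not rescue it. Manhattan and Euclidean distances find the target in roughly nine searches out of ten. Nobody knows the cause. Cosine does ignore length, which might be informative, but the trouble could instead belong to particular targets or to the way cosine is computed.

I do not need to resolve that to write the instructions.

1. Translate all six frames and keep ORFs of 30–150 residues, so that a gene caller's omissions do not become ours.
2. Produce residue-averaged embeddings for these and for several queries, whose coverage will differ.
3. Do not normalize. On unit vectors, squared Euclidean distance equals twice the cosine distance, so the order would be unchanged.
4. Rank each ORF x against each query q by Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, √Σ(qᵢ − xᵢ)², with the lowest first.
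5. Graph the first 50 values per query, looking for ORFs that occupy the top two for several queries before a jump in distance.
6. Expect many false leads, and inspect each for a nearby exporter, a 15–18-residue leader of the double-glycine type, and hydrophobic residues at −4, −7 and −12 from the cut site.

I will add that outcomes differ among labs and that each user must check their exact pipeline. That means finding the ranks of known microcins in an entire genome under all three metrics, without counting self-matches. Cosine is retired if it alone misses the top five, and remains acceptable if it performs equally well. A failure of all three sends us back to ORF extraction and embedding. Our protocol will allow "not detected" only after the metric in use has passed.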